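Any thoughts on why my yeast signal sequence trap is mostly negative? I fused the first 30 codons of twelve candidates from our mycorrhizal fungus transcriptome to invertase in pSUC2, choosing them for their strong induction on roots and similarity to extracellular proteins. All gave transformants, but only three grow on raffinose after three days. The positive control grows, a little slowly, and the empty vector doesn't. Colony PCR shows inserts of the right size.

My first suspicion is that those 30 codons lack a complete signal peptide. Transcriptome ORFs often start too far upstream, and some real signals are longer. Run SignalP on each full protein and from each early methionine, comparing starts with homologs. If only your three positives fit within the cloned fragment, reclone the others from the corrected ATG to a few residues past cleavage.

Sequence the inserts too, since PCR won't reveal frame errors, and pSUC2 needs your insert to supply the ATG.

With that slow control, give the plates five to seven days and try the TTC invertase assay for weak positives. Include antimycin A at 2 µg/ml to suppress background.

If correct constructs remain negative, test tagged full-length proteins for secretion, as yeast doesn't recognise every foreign signal.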